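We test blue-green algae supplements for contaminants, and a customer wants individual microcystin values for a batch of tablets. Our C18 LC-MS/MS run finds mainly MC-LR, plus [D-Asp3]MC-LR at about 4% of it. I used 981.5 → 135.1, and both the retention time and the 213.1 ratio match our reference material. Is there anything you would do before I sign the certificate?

Yes, reinject the tablet extract, because that value may be high. Alongside MC-LR there can be isomers missing an Adda backbone methyl, which coelute with your target and pass both checks. Quantify on 981.5 → 539.3 and qualify on 375.2, which together locate the missing methyl. Confirm separation from [Dha7]MC-LR, as it also gives 539.3. Watch for 553.3, 361.2 and 585.3 under the peak, since these shifted fragments betray the interferents. Their usual levels are uncertain, so compare your old and new results. Without reinjection, certify the figure only as summed isomers.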